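Can a mutant fold properly and still mislead you? In the kinase Fes, an SH2 domain both grips phosphorylated partners and activates the catalytic domain by touching it. A mutation in the gripping pocket leaves the domain folded but may also disturb that contact, so lost activity could be wrongly blamed on lost grip. Wherever jobs share a structure, damage can spread between them.

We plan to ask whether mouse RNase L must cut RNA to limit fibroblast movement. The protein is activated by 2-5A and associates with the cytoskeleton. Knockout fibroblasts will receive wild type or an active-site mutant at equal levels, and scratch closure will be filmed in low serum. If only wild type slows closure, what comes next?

The inference would hang on one altered protein. Any extra damage gets charged to the function that was targeted, making it seem more necessary than it is.

| Part | Fes | Mouse RNase L |
|---|---|---|
| Alteration | Pocket mutation | Active-site mutation |
| Intended loss | Partner binding | RNA cleavage |
| Possible extra loss | Activating contact | Protein interactions |
| False comfort | Normal folding | Equal expression |

In human RNase L, nuclease-dead R667A fails to restrain migration, while the inactive activator-contact mutant Y312A succeeds. For mouse, this is a suspicion to test. With no particular damaged surface to inspect, the test is to reach inactivity by independent routes.

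- Align the proteins and substitute the mouse counterpart of Y312.
- Add a fragment that lacks the nuclease but keeps the whole interaction domain.
- Match expression, and assay ribosomal RNA cleavage after 2-5A transfection.
- If any verified inactive variant rescues, favour cleavage being dispensable. If all fail, call a requirement more plausible but unproven.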